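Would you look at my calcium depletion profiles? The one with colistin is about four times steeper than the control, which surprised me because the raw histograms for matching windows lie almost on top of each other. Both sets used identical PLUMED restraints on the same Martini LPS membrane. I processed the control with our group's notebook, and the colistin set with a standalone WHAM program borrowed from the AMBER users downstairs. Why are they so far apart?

My best bet is a mix-up between kJ and kcal, a factor of 4.184. I can't see the profiles, but matching histograms under identical restraints must give nearly the same curve, so the discrepancy lies in the analysis.

PLUMED defaults to kJ/mol and nm, whereas WHAM programs used with AMBER usually expect kcal/mol. If you entered the force constant unchanged and then converted the output to kJ/mol, the slope would be about four times too large. Plotting a control in kcal/mol beside a colistin curve in kJ/mol would do the same.

Check what each tool expects: 1000 kJ/mol/nm² is 239 kcal/mol/nm², or 2.39 kcal/mol/Å² if the distances and window centres are in ångströms. Also check any borrowed wrapper script for doubling of the force constant. AMBER restraints omit the factor of one half that PLUMED includes, so that correction would be wrong for your data.

The quickest test is to run the colistin data through your notebook, where the curves should nearly coincide. If they don't, compare the window centres and input columns. Rerun WHAM with corrected inputs rather than rescaling the curve, because the weighting is nonlinear. For an independent check, each window's slope should be roughly k times (restraint centre minus mean position). Expect any remaining colistin effect along this coordinate to be small.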